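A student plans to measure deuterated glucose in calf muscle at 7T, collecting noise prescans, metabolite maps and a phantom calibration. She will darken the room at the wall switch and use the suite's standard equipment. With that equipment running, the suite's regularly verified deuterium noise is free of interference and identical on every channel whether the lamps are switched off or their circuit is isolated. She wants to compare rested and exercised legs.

**1. When can room lighting compromise this kind of measurement?**

Lighting can add receive noise during deuterium imaging at 7T, and switching off its main breaker reduces it. The effect is known from one room and head coil, where the normal switch probably leaves some noise behind. In an untested suite, she would confirm that using the breaker was safe and keep it off for participants, prescans and phantoms.

**2. Which fact decides the matter for her?**

Repeated local checks already show that the wall switch is as quiet as isolating the circuit, with no interference either way. They apply to her study because they cover the deuterium frequency and the equipment she will have running. There is no detectable leftover noise for the breaker to remove.

**3. How should she run the comparison?**

Her plan needs no change. She should warn the participant about the darkness, close the RF door and use the wall switch, then collect the prescans, leg maps and phantom calibration under those same conditions.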